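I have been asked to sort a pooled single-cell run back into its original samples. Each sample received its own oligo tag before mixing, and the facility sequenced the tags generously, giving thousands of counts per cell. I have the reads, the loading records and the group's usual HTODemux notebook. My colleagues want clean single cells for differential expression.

That much depth can hurt, since HTODemux and GMM-Demux may increasingly mistake singlets for doublets past an optimum. Above roughly 100 counts per cell, I prefer deMULTIplex2 or demux_tags. I'll compare called doublets with D × (1 − Σp²), taking the total rate D from chip type and cell recovery, and p from the sample shares. Evidence on the optimum is thin, so I'll downsample and see whether HTODemux's doublets climb past expectation with depth. Then I'll check my replacement for implausibly few doublets or excess unassigned cells.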